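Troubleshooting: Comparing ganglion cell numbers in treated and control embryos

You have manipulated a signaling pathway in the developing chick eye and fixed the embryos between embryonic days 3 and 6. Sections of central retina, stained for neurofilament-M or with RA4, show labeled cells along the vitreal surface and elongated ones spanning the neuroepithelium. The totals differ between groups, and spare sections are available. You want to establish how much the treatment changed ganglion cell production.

Recount with different markers. Neurofilament-M and the RA4 antigen appear transiently in precursors of all retinal neuron classes, so your difference could reflect overall neurogenesis. The overcount is unmeasured but probably substantial. Selecting by shape or location will not correct it, because amacrine and horizontal precursors also travel vitreally.

1. Match Hamburger–Hamilton stages. Day 6 alone covers stages 27–31, and labeling changes markedly across them.
2. Take 10 µm sections at one consistent position, 50–600 µm from the optic nerve head.
3. Apply mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI. Mouse anti-Hu C/D (1:100) can replace Islet1, but shows migrating cells better, so never switch within a comparison.
4. Count Islet1-positive, Prox1-negative nuclei in thin confocal planes across the full retinal thickness. Prox1 screens out horizontal cells.
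5. At day 6, or whenever treatment speeds development, exclude cells positive for choline acetyltransferase (ChAT) or cross-check with Brn3a. Early cholinergic amacrine cells have Islet1 but neither Prox1 nor Brn3a. Do this with Hu C/D too.
6. Confirm in each group that your marker does not overlap with AP2α, and that Islet1 and Hu C/D largely coincide at day 6. Neither check replaces step 5.
7. To pair two mouse antibodies, dilute the first until only tyramide amplification detects it (about 1:5,000 for Islet1). Develop it, then stain conventionally with the second. Verify that the ordinary secondary cannot detect the first.
8. Report your original neurofilament totals as mixed neuronal precursors and young neurons.

From day 7, Islet1 and Hu C/D label other neurons more widely, so validate an alternative such as Brn3a, which may miss some ganglion cells. Treat all counts as estimates, since the support is mostly qualitative colocalization without lineage tracing.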